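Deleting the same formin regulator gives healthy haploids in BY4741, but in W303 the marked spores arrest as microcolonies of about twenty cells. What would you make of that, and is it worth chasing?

Most likely this is a real background-dependent requirement, and my first genetic suspect is SSD1. W303 carries the truncated ssd1-d2 allele, whereas BY4741 has a functional one, and losing Ssd1 makes many polarity and cell wall mutants much sicker. Reaching twenty cells means the spores germinate, then probably run out of inherited protein or progressively lyse. It's worth a few weeks to find out.

If you dissected onto YPD, test the medium first. W303 spores lacking Hof1, itself a formin regulator, die on YPD even at 25°C, yet mostly grow on synthetic complete at 25°C, though not at 30°C. The reason is unknown and your mutant may differ, so split tetrads between the two media at 25°C and allow a week. If synthetic medium rescues them, keep them on it and freeze several typical small colonies promptly.

For the background difference itself, I'd consider these causes, in order:

- If SSD1 is responsible, a centromeric plasmid carrying the BY allele, introduced into the W303 heterozygote before dissection, should rescue the marked spores. Conversely, deleting SSD1 should harm the BY mutant.
- Another W303 variant may be responsible. Its defective BUD4 allele is a reasonable candidate for a cytoskeletal interaction, and can be tested the same way.
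- The healthy BY strain may carry a suppressor or a remaining copy of the gene, especially if it came from the deletion collection or direct haploid transformation. Check for loss of the ORF by PCR and dissect a fresh BY4743 heterozygote.
- The W303 transformant may have a linked second mutation, or the deletion may disturb a neighbouring gene. Test an independent transformant and rescue with the regulator alone on a plasmid.

Next I'd dissect fresh heterozygotes of both backgrounds side by side, including W303 with SSD1, the regulator or empty vector, all on the same medium. Try YPD with 1 M sorbitol at 25°C too, since it might also give you viable mutants to work with. Look closely at the microcolonies: chains suggest failed cytokinesis or separation, large round cells suggest lost polarity, and lysis suggests a wall defect.

If neither candidate explains it, cross the BY mutant to W303 and dissect about 40 tetrads under the conditions that kill the W303 mutant. Death of about half the marked spores suggests one modifier, which you can map by sequencing pooled survivors.

If it's SSD1, I'd treat it as a useful supporting result. A different single modifier could justify a project, whereas I'd leave a polygenic effect unless background variation is your main interest.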